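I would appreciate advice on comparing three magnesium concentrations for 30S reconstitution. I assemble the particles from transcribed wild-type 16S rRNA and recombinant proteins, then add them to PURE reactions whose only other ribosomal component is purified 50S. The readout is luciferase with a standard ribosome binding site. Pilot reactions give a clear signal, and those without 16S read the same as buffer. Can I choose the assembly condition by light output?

Yes, you can. A standard reporter misleads when native 30S subunits are also present, and then you would need an orthogonal Shine–Dalgarno pair tested for leak. Your only small subunits are the ones you built, so the light is theirs.

Keep your reporter. Add equal amounts of each assembly mixture to replicate reactions, bring all to the same final magnesium concentration, subtract the blank without 16S, and compare output while it is still rising linearly. Background varies between labs, so check that blank in each run.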